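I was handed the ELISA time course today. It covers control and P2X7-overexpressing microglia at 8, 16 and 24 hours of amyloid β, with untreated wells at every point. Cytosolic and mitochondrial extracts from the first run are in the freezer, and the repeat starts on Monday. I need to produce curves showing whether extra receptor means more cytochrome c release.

A cytosolic reading arises from whatever mitochondria release, minus whatever then disappears. P2X7 may load cytochrome c into departing microvesicles, so my cytosolic curves could converge or cross misleadingly.

I'll therefore assay the mitochondrial extracts, normalize to a stable mitochondrial marker, and plot 100 × (1 − treated/untreated), matching controls by line and time.

Export is only tentatively established, so on Monday I'll look for it, however reassuring LDH seems. I'll remove cells at 800 × g, sediment vesicles at 10,000 × g, and lyse them for the same ELISA.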